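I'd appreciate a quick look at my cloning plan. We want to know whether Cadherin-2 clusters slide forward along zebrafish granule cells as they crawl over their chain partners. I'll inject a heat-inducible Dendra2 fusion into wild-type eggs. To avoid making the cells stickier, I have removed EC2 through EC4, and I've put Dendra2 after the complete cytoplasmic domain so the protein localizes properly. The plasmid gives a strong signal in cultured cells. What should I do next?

Reclone before injecting, so that Dendra2 replaces the cytoplasmic domain. A cadherin that cannot adhere but still has its tail resembles a dominant negative, probably tying up catenins that native cadherin needs. You could get beautifully polarized cells that never leave the rhombic lip. That risk is inferred from ectodomain-deleted cadherin, so run your current plasmid alongside if you want a direct test.

First, keep your EC2–EC4 deletion, preserving the signal peptide, prodomain, EC1 and EC5. Fuse Dendra2 after the handful of charged residues following the transmembrane segment. Lateral association with full-length cadherin can position the reporter without a tail.

Second, heat-shock as migration begins. See whether the strongest expressers set off, join chains and hold the same speed and course as unlabeled cells, using the dominant negative as your disrupted control.

Third, confirm that the reporter overlaps and co-immunoprecipitates with full-length Cadherin-2 carrying another tag.

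Finally, locate surface clusters with a far-red membrane label, photoconvert a small patch, and watch it for a whole step, about 45–60 minutes.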